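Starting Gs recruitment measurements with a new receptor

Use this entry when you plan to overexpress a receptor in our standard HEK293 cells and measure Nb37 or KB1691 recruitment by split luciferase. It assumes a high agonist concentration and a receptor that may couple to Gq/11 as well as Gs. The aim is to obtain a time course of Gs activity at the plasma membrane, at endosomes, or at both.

1. Set up paired wells for every receptor, sensor and compartment. Both sensors can report a Gq/11-dependent signal that exaggerates Gs activity, and its size varies between conditions.
2. Treat one set with 1 µM YM-254890 and the other with 0.1% DMSO for 30 minutes at 37 °C. Do not wash out, because Gq/11 must stay inhibited during the read.
3. Test a known Gq/11 response too, so you know the inhibitor is active.
4. Record every 30 seconds, covering 5 minutes of baseline and 30 minutes with agonist. Sparse readings can miss a brief extra signal.
5. Normalise to each well's baseline and subtract vehicle to correct for brightness and drift. For endosomes, exclude the first 60 seconds after agonist because of possible plasma membrane bleed-through.
6. If your conclusion depends on the signal that inhibition removes, repeat in Gαs/olf knockouts, since the drug also removes real crosstalk. Persistence shows Gs independence, and loss suggests crosstalk.
7. Where the paired traces agree, omit the inhibitor in future. Otherwise, report both and estimate Gs from the inhibited wells.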